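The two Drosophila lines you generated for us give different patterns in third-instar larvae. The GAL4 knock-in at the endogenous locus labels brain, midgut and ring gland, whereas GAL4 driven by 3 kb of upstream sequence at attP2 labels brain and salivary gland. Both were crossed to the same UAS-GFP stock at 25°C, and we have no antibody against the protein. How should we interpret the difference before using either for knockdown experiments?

The knock-in is the better guide to the gene's expression. The 3 kb fragment probably contains brain enhancers but lacks those for midgut and ring gland, which may be intronic or more distant. Its salivary gland signal is probably an artifact, as this is very common with GAL4 transgenes. Less likely, the knock-in is itself misleading, because the insertion reports only some isoforms or disturbs regulation. If it still carries a selection cassette, that should be excised, particularly as 3xP3 markers can give their own signal in the nervous system and gut.

The quickest check is to look up the larval tissues in FlyAtlas 2, then run RT-qPCR on dissected wild-type midgut, salivary gland and brain. HCR in situ hybridization is the best substitute for an antibody, and will resolve the ring gland and individual brain cells. Don't assume the two drivers label the same neurons.

For knockdown, I would use the knock-in as the main driver, with two nonoverlapping RNAi lines. Use it heterozygous, and include the driver crossed to a control RNAi in the matching background, since the insertion may already reduce gene function. Include each RNAi line without the driver too. Start at 25°C, and move to 29°C if knockdown is weak, adding UAS-Dicer-2 for long hairpins. Confirm depletion in dissected tissue, and check that the hairpins don't target sequence retained in the GAL4 transcript, which could silence the driver itself.

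To assign a phenotype to a tissue, follow up with nSyb-GAL4 for neurons, repo-GAL4 for glia, mex1-GAL4 for midgut enterocytes, or phm-GAL4 if the ring gland signal is in the prothoracic gland. The 3 kb line can provide supporting evidence for a brain requirement, but a negative result with it would mean little.

Record time to pupariation in the first crosses, since ring gland knockdown can alter developmental timing and confound other phenotypes. If larvae arrest or die, add tub-GAL80ts, raise them at 18°C and shift to 29°C at the stage you need.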